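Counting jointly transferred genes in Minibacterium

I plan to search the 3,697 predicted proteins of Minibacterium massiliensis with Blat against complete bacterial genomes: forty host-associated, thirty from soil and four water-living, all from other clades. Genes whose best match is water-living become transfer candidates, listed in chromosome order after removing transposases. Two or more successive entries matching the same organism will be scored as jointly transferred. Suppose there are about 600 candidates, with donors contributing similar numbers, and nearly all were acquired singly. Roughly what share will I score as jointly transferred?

The score depends on how often neighbouring entries in the candidate list share a donor by chance. Although the search includes 74 genomes, a gene enters the list only if its best match is one of the four water-living organisms. With similar contributions from each, two independently acquired genes have a one in four chance of carrying the same label.

An entry escapes being scored only if both the preceding and following entries have different donors. That probability is 3/4 × 3/4, or 9/16. The remaining 7/16, about 44%, fall in runs of two or more even when no genes travelled together. Among 600 candidates, that is roughly 260 genes in about 110 apparent blocks, mostly pairs. Chance matching would need to affect only a few percent of entries to be negligible, so here it dominates the result. Unequal donor contributions would tend to raise the figure further.

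Successive list entries also need not be neighbours on the chromosome. Candidates make up about one gene in six, so consecutive entries will typically have several unlisted genes between them. Requiring true adjacency would reduce the chance of a given neighbour being a candidate from the same donor to about 150/3,697, or 4%. With two neighbours per gene, roughly 8% of candidates would still be scored by chance, assuming random placement.

The expected share scored as jointly transferred is therefore about 44%, almost all of it spurious under the stated assumption. To detect real joint transfer, require chromosomal adjacency and compare the number and lengths of runs with those obtained by shuffling donor labels among the candidate positions. Runs that exceed this baseline become convincing when gene order is conserved in the proposed donor and the individual gene trees agree on their origin.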